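## Hydroxyurea washout in juvenile liver fluke

When screening for genes expressed in neoblasts, the flatworm stem cells, it is usual to treat hydroxyurea (HU) as a reversible block and expect proliferation to rebound within days of washout. In juvenile *Fasciola hepatica*, seven days of 25 mM HU slows growth and cuts EdU-positive nuclei about sevenfold. Three days after washout, body area has increased by about a fifth, but labelled nuclei remain scarce. Growth therefore cannot tell you that proliferation has recovered.

This holds for Italian-strain juveniles in RPMI with 50% chicken serum and 500 µM EdU. Recovery after longer washouts or in other strains isn't established. Washout remains appropriate where recovery is demonstrated, as with brief HU synchronisation of many cell lines.

One guess is that prolonged HU kills the neoblast-like cells. Alternatively, they may survive but stay arrested, perhaps worsened by the EdU, while other cells enlarge. Surviving cells could keep their transcripts, so demanding either a rebound or sustained loss risks discarding true neoblast genes.

## Start with a serum comparison

Begin without the drug by comparing worms cultured with and without 50% chicken serum. The comparison is working if serum-fed worms have higher expression of the presumed neoblast markers *nanos* and *ago-2* at four days and several times more labelled nuclei after seven days in EdU. This approach is workable, though it isn't known to outperform HU as a screen. Serum-free worms retain some EdU-positive cells, so it may miss genes. Omitting serum also stops growth generally, so confirm candidates by in situ co-localisation with a 24-hour EdU pulse. Longer labelling can also mark differentiated progeny.

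## Calibrate HU before filtering candidates

If you use HU, first check how proliferation and markers respond in your worms. At the end of treatment, and three and seven days after washout, give a 24-hour EdU pulse and measure *nanos* and *ago-2* beside age-matched untreated controls.

If both labelling and markers stay low, the first thing to try is a lower dose. Growth and labelling are reduced from 10 mM, but a reversible dose isn't established, so repeat the check as you titrate. If you keep 25 mM, first try advancing candidates that track the markers and EdU by falling and staying low. That filter is unvalidated, so confirm its hits in situ.

If markers persist without labelling, use in situ co-localisation in untreated worms instead of an HU filter. Require candidates to rebound only under a regimen in which both labelling and markers return. Otherwise, drop the rebound requirement.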